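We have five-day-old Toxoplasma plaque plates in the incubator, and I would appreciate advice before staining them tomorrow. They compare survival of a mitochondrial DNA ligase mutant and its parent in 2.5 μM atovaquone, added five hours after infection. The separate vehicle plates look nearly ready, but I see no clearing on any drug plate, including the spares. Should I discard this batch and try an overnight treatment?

Keep the batch, leave the atovaquone on, and stain only the vehicle plates tomorrow. Repair mutants can survive this treatment yet take well over a week to form plaques, and overnight dosing would instead test recovery after washout. Look at your spares under high magnification today and on day 7 for healthy vacuole clusters. Fix both treated strains together near day 12, adjusting by the spares because that timing has been established in only one lineage. Include small plaques, express each count as a percentage of its vehicle control, and state both endpoints.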